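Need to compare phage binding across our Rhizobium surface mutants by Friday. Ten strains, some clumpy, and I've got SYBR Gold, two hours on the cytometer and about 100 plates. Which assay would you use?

I'd use a free phage adsorption assay. Clumps distort fluorescence per event, and two hours leaves little room to troubleshoot cytometry. Start cultures now, since Rhizobium lawns can take two days.

- Adjust cultures to an OD600 of about 0.3 in TY with calcium. Pipette clumpy strains gently and save a pellet for a protein assay to check biomass.
- Add about 10^5 PFU to 1 ml and shake at 28 °C for your usual adsorption time, or 15 minutes if unknown.
- Spin for two minutes at 12,000 × g, then plate 100 µl of tenfold and hundredfold supernatant dilutions, always on the parent.
- Run ten mutants, the parent and a cell-free control in triplicate, using independent cultures. That takes 72 plates, leaving 28 for repeats.

Report the fraction of phage lost relative to the cell-free control, and treat small differences in clumpy strains cautiously. Mucoid strains pellet loosely, so if you have any, put all supernatants through 0.45 µm low-binding filters. Refrigerate the leftovers for replating.

Cytometry is better if you suspect that only some cells in a dispersed culture bind phage. For that, label the phage with SYBR Gold, remove free dye thoroughly, and include a dye-only preparation washed identically. For the worst clumpers, view the labelled phage by fluorescence microscopy.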